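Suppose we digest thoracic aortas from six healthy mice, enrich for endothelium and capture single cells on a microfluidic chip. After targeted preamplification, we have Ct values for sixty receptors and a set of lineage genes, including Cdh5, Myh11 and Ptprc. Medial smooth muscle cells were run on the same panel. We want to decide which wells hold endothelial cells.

Each PCR cycle roughly doubles the product, so expression is 2^(LoD − Ct), with the detection limit (LoD) typically 24 and undetected reactions set to zero. A well holding a fraction f of a muscle cell's Myh11 therefore crosses threshold log2(1/f) cycles later. A thousandth costs only ten cycles, which preamplification can leave within detection.

Fresh aortic endothelial cells can all carry weak Myh11. A positive-or-negative call discards f, so requiring absence could reject every one.

It follows that the rule must use the delay. Plot Myh11 Ct for Cdh5-positive candidates and muscle cells, then calculate:

cutoff = (candidate median Ct + muscle median Ct) / 2.

If this falls in a clear gap, keep candidates with a higher Ct or no signal, and flag overlapping cells. Ptprc, lacking widespread background, still excludes by presence.

A doublet contributes two whole transcriptomes, which gives an independent test. Endothelium should express Gpr116 and Eltd1 with little Lgr6 or Mrgprf, whereas strong expression of both pairs suggests two cells.

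Evidence for this background is limited and its source unresolved, so let your plot decide, and repeat with the cutoff moved one or two cycles.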